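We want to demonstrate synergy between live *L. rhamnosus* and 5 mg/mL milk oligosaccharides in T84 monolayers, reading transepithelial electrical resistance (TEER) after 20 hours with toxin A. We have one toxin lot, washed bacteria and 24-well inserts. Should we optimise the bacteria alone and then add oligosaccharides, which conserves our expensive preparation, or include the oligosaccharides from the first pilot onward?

The first route tunes a growing component without the partner that changes its growth. On its own, an organism may need a large head start to do anything. With support it can get there from far fewer cells, while a large head start leaves the support little to contribute. The best dose alone can therefore be a poor dose together.

That may be part of what happens with your pair. The bacteria alone give only about a tenth of the reference protection, at around 10⁷ cfu/mL, whereas the combination does best about a hundredfold lower and fails above 10⁷. Optimising separately would steer you to where synergy is disappearing.

Include the oligosaccharides from the outset. Treat 10⁵ cfu/mL as a starting estimate, since the evidence is limited, and test 10³ to 10⁸ in tenfold steps with and without them, plus oligosaccharides alone. Add toxin to all of these after two hours. Take the inoculum where joint protection most exceeds the two individual effects combined, and verify it on fresh monolayers. Accept acidification to about pH 5, which occurs in protective cultures, and never pass a dose on toxin-free TEER, because excessive inocula lower resistance only under challenge.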